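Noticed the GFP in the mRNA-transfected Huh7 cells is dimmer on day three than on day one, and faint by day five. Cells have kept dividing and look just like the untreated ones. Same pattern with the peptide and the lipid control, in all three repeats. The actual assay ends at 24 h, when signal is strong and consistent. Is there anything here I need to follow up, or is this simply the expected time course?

This is the expected time course, and there is nothing to follow up. Transfected mRNA doesn't replicate and is largely degraded within a day or two, after which the GFP already made fades through turnover and dilution as the cells divide. Standard EGFP has a half-life of roughly a day, so a faint signal on day five fits well.

Seeing the same pattern with both carriers in all three repeats, in healthy, dividing cells, supports that explanation. Your 24 h endpoint sits where the signal is strong and consistent, so carry on as you are.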